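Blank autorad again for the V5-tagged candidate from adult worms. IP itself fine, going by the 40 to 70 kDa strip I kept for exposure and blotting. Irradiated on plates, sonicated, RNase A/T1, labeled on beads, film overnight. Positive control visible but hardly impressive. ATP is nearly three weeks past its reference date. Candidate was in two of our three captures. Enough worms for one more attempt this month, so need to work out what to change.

My best bet is that I cut away the signal. Incomplete digestion could push it above 70 kDa, and occasionally a minor form or cleavage fragment carries the label far from the main band. The weak control also points to poor crosslinking or labeling, so I'll fix those together.

1. I'll order fresh ATP, since mine is down to about 40%, and test the PNK on an RNA oligo first.
2. I'll wash off bacteria and irradiate a thin layer on unseeded plates at 254 nm, around 3 kJ/m², checking lamp output.
3. I'll lyse with protease inhibitors, split the lysate between high and low RNase, include no-UV, untagged and positive controls, and expose the whole membrane. Then I'll probe all of it for V5, exposing long enough to match any off-size label to minor bands.

Meanwhile, I'll put the existing strip on a phosphor screen for several days. If the repeat gives a strong control and a blank candidate lane, I'll try oligo(dT) capture with a V5 western next month.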